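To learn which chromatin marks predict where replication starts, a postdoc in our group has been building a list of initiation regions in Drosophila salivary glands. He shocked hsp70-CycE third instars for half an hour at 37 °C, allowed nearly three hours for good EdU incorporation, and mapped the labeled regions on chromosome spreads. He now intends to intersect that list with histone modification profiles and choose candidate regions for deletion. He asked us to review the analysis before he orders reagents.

The enrichment analysis can be no better than the list, and this list probably includes many regions that replicate well after initiation. Following 37 °C, nuclei trickle into S phase, most likely because some restart transcription sooner than others. Near three hours they may all be labeled, yet they stand at different stages. Marks specific to starting regions would be diluted, and he could delete the wrong candidates. We recommended collecting the spreads again.

1. He should take larvae shortly before they pupate, when natural endocycles have mostly ceased and will seldom contaminate the map.
2. He should warm them for 30 minutes at **35 °C**, keeping them beneath the water level in a humid, vented tube. This is the decisive change, as it compresses entry into around 20 minutes.
3. He should let them recover on the bench and, in a pilot, dissect every ten minutes from 60 to 100 minutes after the pulse. Unshocked animals of matching stage will show the background.
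4. Each set of glands should spend 7–10 minutes in PBS with 4 µM EdU and go straight into fixative.
5. For mapping, he should use the first time point dominated by early patterns in almost all nuclei. He can expect entry to begin near 70 minutes and to be essentially complete by 90.
6. He should build the list from faintly labeled nuclei with a few dozen bright sites in decondensed regions and no label in compact bands. Strong paired stripes mark a slightly later stage. Nuclei labeled only at heavy bands and the chromocenter should be excluded as probable remnants of a natural round.

The pilot matters because the advantage of 35 °C rests on qualitative observations, and the timings belong to SuUR stocks raised at 18 °C. Before deleting anything, he should confirm that his candidates also label early in natural S phases. Any late-replicating comparison regions must come from unshocked larvae, since the induced round appears to stall partway through.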